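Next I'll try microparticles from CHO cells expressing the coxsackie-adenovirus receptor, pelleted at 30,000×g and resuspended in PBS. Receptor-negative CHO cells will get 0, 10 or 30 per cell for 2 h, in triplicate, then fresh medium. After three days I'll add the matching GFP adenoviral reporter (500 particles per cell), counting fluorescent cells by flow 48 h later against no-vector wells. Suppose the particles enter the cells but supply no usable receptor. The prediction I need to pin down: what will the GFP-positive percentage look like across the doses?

Your baseline depends on how well adenovirus enters CHO cells without its receptor. Attachment is poor, but some vector still gets in through integrins, heparan sulfate and nonspecific uptake. At 500 particles per cell, you should see a small positive population even without microparticles. No-vector wells set the fluorescence gate, while the zero-dose wells with vector measure this background entry.

Treated cells also receive membrane and other donor material, which might increase vector uptake regardless of receptor. That wouldn't cancel against the zero dose. To create a convincing dose response, however, the effect of a two-hour exposure would have to survive a medium change and roughly three to five divisions. Even if all 30 particles entered, only about one to four particles' worth would remain per cell before allowing for degradation, and any stimulation of endocytosis should have faded within hours. It would be a more serious concern if you added particles and vector together.

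Treated wells could also differ in cell number, changing the effective vector dose. That would require substantial growth inhibition, which is unlikely from a brief, modest dose of CHO-derived particles in PBS.

You should expect a low, essentially flat GFP-positive percentage across 0, 10 and 30 particles per cell. As a rough estimate it will be a few percent, above the no-vector wells, with the exact level depending on vector infectivity and your gate. A clear rise with dose would be evidence against your assumption that no usable receptor is supplied.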